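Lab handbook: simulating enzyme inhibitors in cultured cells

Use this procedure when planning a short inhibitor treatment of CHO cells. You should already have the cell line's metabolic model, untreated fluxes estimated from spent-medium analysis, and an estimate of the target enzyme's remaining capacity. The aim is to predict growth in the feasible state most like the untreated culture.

1. Replace each reversible reaction with two nonnegative ones, in matrix S and untreated fluxes w, so that production is counted in either direction.
2. Cap the target's flux at its remaining capacity to represent treatment.
3. Write each intracellular metabolite's production as tₘ(v) = Σᵢ max(Sₘᵢ, 0)vᵢ. Retain ATP and other cofactors, because they constrain the answer.
4. Minimize Σₘ|tₘ(v) − tₘ(w)| within the bounds, requiring Sv = 0. This is the essential choice. Any equation can be multiplied by a constant that divides its flux, so summing flux deviations gives arbitrary weights, for inhibitors just as for knockouts. That constant disappears from production rates.
5. Forbid any simultaneous forward and reverse flow with binary variables, since it inflates production.
6. Hold the distance at its minimum and find the lowest and highest biomass flux, because growth may not be unique.
7. Multiply a few equations by 50, divide their bounds and reference fluxes by 50, and rerun. A changed growth range signals a setup error.
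8. Try other equally fitting references, because medium measurements rarely fix internal fluxes.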